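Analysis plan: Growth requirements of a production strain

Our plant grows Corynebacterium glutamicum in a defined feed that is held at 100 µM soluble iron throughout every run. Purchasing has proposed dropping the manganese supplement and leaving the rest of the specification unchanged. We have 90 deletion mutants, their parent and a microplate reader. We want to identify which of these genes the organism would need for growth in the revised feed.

Omit only manganese, and keep iron and the other metals at their production concentrations. Iron can conceal manganese-sensitive mutants, which matters when the aim is to find genes for coping with manganese scarcity in general. Here the feed always contains ample iron, so a mutant that iron rescues is a true negative for our question.

We will preculture in the revised feed, then grow strains with and without manganese. Using blank-corrected optical density before the plateau, we will select mutants whose ratio to the parent is below one without manganese and approaches one with it.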